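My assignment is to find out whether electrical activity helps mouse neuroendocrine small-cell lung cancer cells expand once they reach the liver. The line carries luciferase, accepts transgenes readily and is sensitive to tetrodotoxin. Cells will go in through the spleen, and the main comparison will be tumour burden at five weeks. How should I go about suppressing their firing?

Five weeks is a long way from anything I do in a dish. Over such a span, inhibitors clear and living things adjust, so a strong initial effect may leave little trace, or a contrary one. I remember that silenced yeast chromatin blocks an induced polymerase at first but seems barely protective after generations of exposure, possibly because brief openings let it through.

For me, the perishable thing would be the block itself. Tetrodotoxin is too toxic to silence tumours systemically, which tempts me to treat cells for a day, wash and inject. But in this model that increases liver burden, along with the activity marker phospho-CREB, probably because the released cells fire more than before. I could stimulate them and report it as silencing. Nor can I count on resting them first, since nobody knows how long the rebound lasts.

So I need inhibition throughout outgrowth. I'll express the chloride channel PSAM4-GlyR and check that uPSEM817 quiets this line. From day three, I'll give 0.3 mg/kg intraperitoneally on five days each week, tightening the schedule if a withdrawal test shows overshoot. Channel-bearing and channel-free cells will each get ligand or vehicle, and I'll credit firing only if the ligand slows growth specifically where the channel is present.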